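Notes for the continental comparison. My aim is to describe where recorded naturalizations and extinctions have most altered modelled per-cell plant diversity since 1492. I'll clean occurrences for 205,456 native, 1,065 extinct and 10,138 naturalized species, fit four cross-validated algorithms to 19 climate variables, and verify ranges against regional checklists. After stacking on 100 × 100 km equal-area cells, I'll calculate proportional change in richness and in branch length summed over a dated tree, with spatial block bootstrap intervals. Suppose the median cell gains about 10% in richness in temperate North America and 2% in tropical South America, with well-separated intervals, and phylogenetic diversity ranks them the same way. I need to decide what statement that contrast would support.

Your two regions differ in recording effort, and that error won't necessarily cancel in a proportion. Missing tropical naturalizations shrink the gain, whereas missing natives and extinctions inflate it. To erase a fivefold contrast, naturalizations would need to be captured roughly a fifth as completely, relative to natives, in South America as in North America. Uneven recording could well shift the ratio, and your bootstrap won't capture that, but your aim already concerns recorded changes.

Grain also matters, since a 100 km cell gains a species from one population and loses it only when all disappear. Another cell size would change the percentages, but both regions share an equal-area grid, and it is unlikely that a modest change would close a gap this large.

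You can say that, at 100 km resolution, recorded naturalizations and extinctions since 1492 produce a larger net proportional gain in modelled richness in the median temperate North American cell than in the median tropical South American cell, about 10% versus 2%, with phylogenetic diversity ranking them the same way. Keep the word proportional, because a tropical cell five times richer would have gained the same net number of species.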